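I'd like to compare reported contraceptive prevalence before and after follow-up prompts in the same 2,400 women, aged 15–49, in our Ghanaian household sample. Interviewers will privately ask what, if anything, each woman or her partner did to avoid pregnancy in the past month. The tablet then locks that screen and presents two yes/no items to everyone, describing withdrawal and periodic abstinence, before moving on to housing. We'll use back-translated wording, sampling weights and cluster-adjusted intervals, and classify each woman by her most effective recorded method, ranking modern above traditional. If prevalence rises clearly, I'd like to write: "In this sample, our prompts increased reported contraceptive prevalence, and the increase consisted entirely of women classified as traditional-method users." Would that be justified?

What I am recording is each woman's reported use at two points in one interview. The first figure counts the open answers, and the second adds anyone who said yes to either prompt.

Could part of the increase come from modern methods? A prompt might remind someone of condoms, but the first screen is locked and the new items record only withdrawal and periodic abstinence. A modern user who says yes stays modern under my ranking. The only way into the total is therefore from nonuser to traditional user. The second half of my sentence holds by construction, and it cannot show that modern use was fully reported.

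Could something other than the prompts produce the rise? The women and weights are identical, and no other questions intervene, so neither sample composition nor changed behavior can explain it. Simply asking again might have drawn out some answers, but asking again is part of what these prompts do. I would need a comparison arm only to credit their particular wording.

Some women may say yes out of politeness, or confuse periodic with postpartum abstinence despite the back-translation. Others may conceal use throughout. Those possibilities would undermine a claim about true prevalence, but my sentence concerns what was reported and how women were classified. Likewise, prevalence cannot fall under this design, so the informative result is the size of the rise and its interval.

None of this contradicts the wording, which is also confined to this sample. If the rise is clear, the sentence is justified and I can run the comparison as planned. I will just note beside it that the prompts could add only traditional methods, so readers do not mistake that part for a discovery.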